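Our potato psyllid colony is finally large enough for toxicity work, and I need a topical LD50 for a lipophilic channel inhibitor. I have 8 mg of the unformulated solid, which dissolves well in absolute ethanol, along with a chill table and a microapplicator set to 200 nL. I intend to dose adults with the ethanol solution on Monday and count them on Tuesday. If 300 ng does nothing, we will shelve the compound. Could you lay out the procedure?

A quick negative on Tuesday could make you shelve an active compound. In ethanol alone, a lipophilic insecticide can seem harmless at ten times a dose that would kill with a trace of surfactant present. Better spreading and uptake on wax is the likely reason, though that is unconfirmed. Include 0.01% Tween-80 from the outset.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock a hundredfold in ethanol to make your vehicle.
2. Dissolve the inhibitor in the vehicle at 1.5 mg/mL. Nanograms per insect divided by nanolitres per droplet gives mg/mL, so this delivers 300 ng.
3. Make threefold dilutions to give about 100, 33, 11 and 3.7 ng. Always dilute with the Tween vehicle, because plain ethanol would thin out the surfactant as well.
4. Chill the adults and place 200 nL on each abdomen. Controls get the vehicle with its Tween.
5. Treat Monday as a pilot, and add matched doses in plain ethanol with their own control. The evidence comes mainly from one compound in Asian citrus psyllids, and 0.01% is not a proven optimum, so this checks both benefit and tolerance in your colony.
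6. Count deaths at 24 hours. Vehicle mortality should be less than 10%. If it is higher, examine handling and vehicle tolerance before continuing.
7. Recenter the series around half kill, then run three cohorts of about ten adults per dose.
8. Adjust mortality with (T − C)/(1 − C), where T and C are the fractions dead among treated insects and their controls. Fit the curve and report the LD50, its confidence interval and the vehicle.

Should the inhibitor kill only with Tween, delivery was limiting. Should it fail in both vehicles, consider other adjuvants or solvents, larger doses, a synergist or injection before shelving it.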